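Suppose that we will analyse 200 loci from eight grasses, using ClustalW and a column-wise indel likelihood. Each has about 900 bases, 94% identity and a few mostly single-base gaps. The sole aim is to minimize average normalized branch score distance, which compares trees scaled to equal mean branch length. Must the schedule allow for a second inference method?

Saturation often distorts branch lengths, but is negligible at this similarity. The plan does feed inferred groupings to a model that trusts them, which can turn upstream mistakes into evidence. ClustalW joins unrelated bases, forcing false indel histories, and even at 94% identity the model may recover slightly fewer correct topologies than treating gaps as missing would.

For that to change our choice, however, correct topology must be the criterion. Ours is normalized branch score, which already charges for wrong branches. On that measure the indel model remains about a tenth better under these conditions, alignment errors included. Schedule the 200 analyses with the indel model alone.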